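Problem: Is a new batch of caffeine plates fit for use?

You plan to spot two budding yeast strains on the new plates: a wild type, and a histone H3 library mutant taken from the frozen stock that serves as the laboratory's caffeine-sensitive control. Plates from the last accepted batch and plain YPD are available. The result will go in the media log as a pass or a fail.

A hasty pass, based only on the mutant's failure to grow, could mistake a dead inoculum or overly strong plates for a good batch. The wild type and the comparison plates guard against both errors.

The mutant's origin would matter if you were claiming that its substitution causes caffeine sensitivity. Certain H3/H4 alleles behave differently in library strains and on plasmids in a new host, so that claim would call for fresh integrants and a segregation test. Here, the same stock already serves as the sensitive control, and only the plates are being judged. It can do that job whatever makes it sensitive.

1. Grow both strains from their frozen stocks and adjust them to equal density.
2. Spot tenfold dilutions on new plates, accepted plates and YPD.
3. Incubate together at 30 °C and compare after two to four days.

If both strains grow as usual on YPD, and each looks the same on the new caffeine plates as on the accepted ones, log a pass and release the batch.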